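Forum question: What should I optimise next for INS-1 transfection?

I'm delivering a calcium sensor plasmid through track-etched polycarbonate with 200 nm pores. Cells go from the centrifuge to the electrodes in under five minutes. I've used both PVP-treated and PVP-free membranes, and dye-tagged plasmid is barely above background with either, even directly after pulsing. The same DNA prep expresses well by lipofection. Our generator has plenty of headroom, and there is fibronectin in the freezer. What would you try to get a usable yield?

**Best answer**

Get your membranes coated with alumina. Failure on both of your materials does not rule out the surface, because both are poor for INS-1 cells on this timescale. People assume the centrifuge presses cells tight against anything, but a good seal seems to need quick attachment too. Alumina encourages these cells to spread individually and gives dramatically better uptake. The benefit is not simply due to narrower holes.

I wouldn't bank on the fibronectin. It is useful when cells grow on the membrane for hours, but may do little in five minutes.

Here is what I would do:

1. Ask a cleanroom for roughly 12 nm of alumina by atomic layer deposition at 90 °C. That takes 24 nm off the pore diameter.
2. Keep your nominal pore size, since 300 nm is harsher, and aim for 0.6% porosity. Multiplying the porosity fraction by (cell diameter / pore diameter)² gives around 15 pores beneath a 10 µm cell.
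3. Pellet 2,700 cells/mm² onto the membrane for one minute at 200g.
4. Put it on tagged plasmid in water at 0.2 mg/ml. Begin at 28 V with a 0.5 mm gap, using 200 µs pulses at 40 Hz in two trains of 40 seconds.
5. Test your other surfaces at your usual delay, using alumina as the positive control, and check fluorescence right away. Leave the generator's headroom unused until you have looked for clumping.
6. Plate a known cell number, then check sensor expression and count what remains after 48 hours. Carry untreated and no-plasmid pulsed samples too. A viability dye can't report cells you have rinsed off.
7. If DNA depletes the culture, reduce it, though uneven pore placement means more cells may miss out.

The seal explanation is inferred, the case against fibronectin is thin, and the link between dose and toxicity is correlational. Your side-by-side run will give you real efficiencies.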